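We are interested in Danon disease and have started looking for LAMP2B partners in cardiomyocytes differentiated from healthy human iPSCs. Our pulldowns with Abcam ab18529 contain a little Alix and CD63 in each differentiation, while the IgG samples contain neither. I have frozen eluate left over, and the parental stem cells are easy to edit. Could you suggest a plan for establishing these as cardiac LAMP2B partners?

Thaw that eluate and probe it for LAMP2A with ab18528. Your precipitating antibody can recover considerable LAMP2A, whose partners include both proteins you found, and IgG cannot expose that contribution. The evidence comes from just one cell line, so check it in cardiomyocytes.

If the blot is positive, target exon 9A in your iPSCs, differentiate them, and repeat the pulldown after confirming LAMP2B, Alix and CD63 in the input. Anything that drops out was LAMP2A-dependent. Keep only partners that remain in these cells and are lost from pulldowns of LAMP2B-deficient cardiomyocytes.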